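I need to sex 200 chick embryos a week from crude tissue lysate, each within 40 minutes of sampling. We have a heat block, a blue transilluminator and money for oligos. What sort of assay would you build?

I'd build a closed tube fluorescent LAMP assay for the female W chromosome, with a second tube for an autosomal or Z target so that a failed lysate isn't called male. Start with published chicken primers or screen three sets against the W specific XhoI repeat, whose high copy number gives speed and lets you dilute out inhibitors. Include loop primers.

For the readout, I'd use QUASR, which suits your transilluminator and tolerates crude lysate. Put FAM on the 5′ end of one inner or loop primer, and add a complementary oligo of about 10 to 13 bases with a 3′ quencher, at 1.5 times that primer's concentration. Keep their melting temperature below about 50°C so that they separate during amplification. On cooling, unused primer is quenched and positives glow green through an amber filter.

Heat a pinhead of tissue in 50 µL of 25 mM NaOH with 0.2 mM EDTA at 95°C for five minutes, neutralize with 50 µL of 40 mM Tris-HCl, and dilute tenfold. With only one block, test lysis at 65°C to avoid waiting for it to cool. Add 1 µL to a 10 µL warm start Bst reaction containing 1.6 µM inner, 0.2 µM outer and 0.8 µM loop primers. Incubate at 65°C for 20 to 25 minutes, under oil if there's no heated lid, and cool for three minutes. Batches of eight to twelve with predispensed mix should fit your deadline.

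Two bright tubes mean female, control alone means male, and a dark control means repeat. Validate on about 40 embryos against CHD1 PCR, and include known male, female and blank controls in each run. Rinse the tissue and use clean tools for each embryo, since traces of female material will light up a male. Never open finished tubes.

If males still come up, dilute further or switch to a single copy W target, which is slower but more forgiving. Calcein with manganese is a cheaper readout, though it also reports nonspecific amplification.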